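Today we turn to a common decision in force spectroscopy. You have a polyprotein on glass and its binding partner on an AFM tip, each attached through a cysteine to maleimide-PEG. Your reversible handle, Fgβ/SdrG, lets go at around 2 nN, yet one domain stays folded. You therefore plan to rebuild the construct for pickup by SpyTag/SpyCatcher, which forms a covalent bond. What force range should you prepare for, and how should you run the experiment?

A quick estimate would put the new ceiling above 2 nN, and it would probably err in direction. Your tether includes its anchors, and a fresh maleimide-thiol adduct has a closed succinimide ring that is relatively weak. Tension promotes hydrolysis, which opens the ring and strengthens the link. With a reversible handle, anchors survive to be stretched again, especially on the tip. A covalent tether goes to failure on its first pull, with little chance to strengthen. The evidence is limited and this mechanism is inferred, so treat a drop as an expectation to check.

First, write down every link on both sides, marking whether each adduct will have been hydrolyzed or stretched beforehand. A single untreated end can set the limit.

Second, with untreated anchors, plan for a maximum below 2 nN. Your present cantilevers and deflection range should suffice. Run a pilot, because there is no general figure for the drop.

Third, if force matters most, keep the reversible handle. If you need covalent pickup, consider replacing maleimide at both ends, hydrolyzing the adducts in mildly alkaline buffer after coupling, or pre-stretching below the rupture force. Each remedy needs validation, and alkali can destabilize your protein.

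Fourth, keep only single tethers showing the expected unfolding fingerprint. Calculate loading rate as retraction speed times the slope of force against piezo displacement just before rupture, and compare detachment forces at matched rates. Use medians and upper percentiles, since the maximum creeps upward as you collect more curves.

Fifth, pull the same construct with untreated and pre-hydrolyzed anchors. A gain after treatment points to the closed ring. No gain suggests incomplete hydrolysis or a different weak link.

Finally, if your domain still stays folded, claim stability only up to the forces it actually experienced.

You need not expect this drop with already hydrolyzed adducts, with other anchor chemistries, or when the old handle released well before the anchors were at risk.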